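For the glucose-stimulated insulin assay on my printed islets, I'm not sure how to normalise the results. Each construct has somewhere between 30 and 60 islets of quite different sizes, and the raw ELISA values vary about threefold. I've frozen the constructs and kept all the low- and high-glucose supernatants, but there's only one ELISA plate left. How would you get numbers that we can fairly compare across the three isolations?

Normalise to each construct's DNA, and report the stimulation index (high divided by low glucose) alongside it. DNA accounts for both islet number and size, which could easily explain your threefold spread.

- Assuming alginate, dissolve the constructs in 55 mM sodium citrate, lyse thoroughly and measure DNA with PicoGreen. Include dissolved cell-free gel in the standards. This uses no ELISA wells.
- Convert existing readings to insulin per ng DNA per hour, correcting for dilution and incubation volume.
- Use the last plate first for missing or out-of-range samples, then for a few repeats from each earlier plate to check agreement. You have room for about 38 samples in duplicate. Keep low and high pairs together.
- Reserve some lysate for acid-ethanol extraction. If wells remain, insulin content gives you percentage secretion, but extracts need large, uncertain dilutions, so try two or three.

If the constructs also contain algae or other cells, DNA won't represent islet mass. In that case, rely on the stimulation index and prioritise insulin content.

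Average constructs within each isolation and plot the three isolations separately, treating them as n = 3. Show basal and stimulated secretion too, because a basal value near the detection limit can inflate the index.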